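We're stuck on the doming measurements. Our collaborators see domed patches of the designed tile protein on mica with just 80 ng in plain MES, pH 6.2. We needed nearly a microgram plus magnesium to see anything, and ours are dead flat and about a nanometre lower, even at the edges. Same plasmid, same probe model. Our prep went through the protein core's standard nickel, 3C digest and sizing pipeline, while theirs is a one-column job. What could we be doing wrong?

Probably nothing is wrong with your imaging. My best bet is that you are comparing different proteins: your 3C digest removes the His tag, while their one-column prep presumably leaves it on.

At pH 6.2 the tag is partly protonated, and many copies across a lattice can grip negatively charged mica. That would explain why they need so little protein and no magnesium. The tag and linker probably also act as a flexible tether, holding the sheet slightly off the surface and letting it bend. Yours would adhere directly, leaving it lower and pulled flat.

Ask them whether they cleave, and compare both preps by SDS-PAGE or intact mass. Then ask the core for uncleaved nickel eluate, as they may have kept some. Digest half with 3C, mock-treat the rest, and exchange both into the collaborators' MES to remove imidazole and salt. Image each at 80 ng without magnesium, matching their drop volume and incubation time. If only the tagged half binds and domes, you have your answer.

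If that doesn't settle it, these are the next candidates:

- Magnesium may be pulling your patches flat against the mica. Add your usual concentration to a domed sample and see whether it flattens. This control is worth running either way, since tag, magnesium and loading all differ between your samples.
- Sizing may have removed preassembled curved patches that survive in their prep. Check the core's trace for material near the void volume and image those fractions.
- Your imaging force may be compressing the domes, although that would not explain the loading difference. Try the gentlest setpoint that tracks and see whether the height recovers.

The fallback is to swap aliquots, which separates prep from instrument in one session. For the doming measurements, order the next batch without the digest and leave out the magnesium. Your flat patches may be concealing real curvature, but the tag could also be causing theirs. Before anyone attributes the doming to the design, tell them about your result and check that it survives a different linker or a short lysine tag, ideally alongside a related tile that should stay flat with the same tag.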